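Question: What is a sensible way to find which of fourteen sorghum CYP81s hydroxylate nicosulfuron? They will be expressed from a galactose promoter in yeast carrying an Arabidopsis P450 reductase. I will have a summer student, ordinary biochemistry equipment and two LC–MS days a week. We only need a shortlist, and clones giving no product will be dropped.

Best answer: You will be discarding candidates on an absence of signal, and the catalyst is made inside a cell while its substrate comes from outside. Whenever a barrier separates the two, an assay measures delivery as well as chemistry, and a failure of either looks the same.

The tempting student project is to add herbicide to cultures and sample the medium. That works for bentazon, but yeast can yield no detectable nicosulfuron product in a whole day even when its microsomes hydroxylate the compound well. Poor uptake is the likely reason. You could drop the very clones you want.

Start with microsomes. Lyse induced cells cold with beads, clear at 10,000 × g and pellet at 100,000 × g. Incubate 250 µg protein with 200 µM nicosulfuron and 1 mM NADPH in 100 µL at 28 °C for 20 minutes, or up to 120 for weak activity, and look for m/z 427. Run empty-vector and no-NADPH controls, plus maize CYP81A9 on nicosulfuron itself.

Microsomes can in turn miss activity on pinoxaden and clodinafop. If you add any herbicide not validated in microsomes, follow negatives with 24-hour whole-cell feeding beside empty-vector yeast before dropping even a well-expressed clone.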